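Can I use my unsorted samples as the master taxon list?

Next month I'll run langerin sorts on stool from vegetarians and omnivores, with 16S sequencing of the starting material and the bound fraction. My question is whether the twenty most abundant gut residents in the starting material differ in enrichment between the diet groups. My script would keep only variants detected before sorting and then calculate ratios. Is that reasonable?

Yes, it fits your question. That filter becomes a problem when someone is hunting for new binders. Langerin and MGL sorts of human stool can yield recurring variants that were undetected beforehand, and cultured strains matching some of them bind specifically. For such a hunt, you would save them unscored and follow them up in culture.

You have defined your targets as the twenty most abundant residents of the starting material. Nothing seen solely after sorting can belong to that set, whether it came from a rare bound cell or from the sorter's tubing.

Apply your normal quality and contamination checks, and choose the twenty from the unsorted profiles. For each person, divide a target's relative abundance in the bound fraction by its relative abundance before sorting. If a target is undetected in someone's starting sample, leave that ratio missing. Calculate the abundances the same way throughout, and compare diets with each person as one replicate. Go ahead with your master list.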